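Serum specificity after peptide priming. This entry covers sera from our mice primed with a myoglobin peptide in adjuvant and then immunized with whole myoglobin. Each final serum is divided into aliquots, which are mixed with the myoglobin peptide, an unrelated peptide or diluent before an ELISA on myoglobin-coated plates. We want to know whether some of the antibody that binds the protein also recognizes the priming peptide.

An unrelated peptide needs extra scrutiny when it is injected as a priming control. It can then lower the later antibody response, and only an adjuvant-only group separates that from a benefit of the test peptide. Here it is added to serum already collected and cannot have affected the mice. Use the standard competition analysis, with no extra animals.

1. Choose a serum dilution in the responsive range of the assay, because saturation hides inhibition.

2. Use both peptides at matching molar concentrations and incubation times, so that the comparison is fair.

3. Keep each mouse's aliquots on one plate and subtract blanks, to remove plate differences and background.

4. Calculate percent inhibition as 100 × (1 − signal with peptide/signal with diluent), so that each serum serves as its own reference.

5. Compare the two inhibition values with a paired analysis, because they come from the same mouse. Greater inhibition by the myoglobin peptide indicates that some of the protein-binding antibody recognizes it.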